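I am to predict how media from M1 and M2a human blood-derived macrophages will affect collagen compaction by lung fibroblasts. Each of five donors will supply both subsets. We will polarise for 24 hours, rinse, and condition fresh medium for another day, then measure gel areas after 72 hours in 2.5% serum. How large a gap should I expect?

Donor variation is the obvious worry, but every donor supplies both subsets, so I can compare within donors.

I am less easy about the unsampled day between stimulus and collection. Induced responses often subside, and a measurement made afterwards understates them. I remember that mineralised gels implanted under mouse skin without a bone-inducing factor can lose their mineral within weeks, so a late scan finds nothing where an early one would have.

My equivalent of that mineral is the first day's secretion. In THP-1 cells, changing the medium at 24 hours removes the M1 surge of TNF-α, IL-1β and IL-18. I suspect the same of primary cells, so I expect a small gap or none, even if the subsets really differ.

I will assay both days' media, including IL-6 in the panel. If the distinguishing cytokines drop away, I will reconstruct the 0–24 hour secretions from recombinant proteins, leaving out the polarising agents, which can affect gels directly. Before comparing those mixtures, I will add the agents back and see whether each acts like its original medium. A mismatch will send me looking for missing factors or wrong active doses.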